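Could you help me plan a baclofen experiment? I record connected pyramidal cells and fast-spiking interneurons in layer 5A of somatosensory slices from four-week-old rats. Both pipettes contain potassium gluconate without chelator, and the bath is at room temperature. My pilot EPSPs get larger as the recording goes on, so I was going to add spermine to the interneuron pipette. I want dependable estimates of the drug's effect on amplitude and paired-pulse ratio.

First find out which cell is responsible by replacing one partner at a time. Keep an interneuron for at least 45 minutes, then patch a new pyramidal cell connected to it. In other recordings, keep the pyramidal cell and change the interneuron. The replacement that restarts the growth points to its source.

Expect that to be the pyramidal cell. Dialysing it appears to increase release at this connection even without chelator, nearly doubling EPSPs over 20–30 minutes, so postsynaptic spermine is unlikely to help. The supporting evidence is sparse, which makes your own check worthwhile. Loss of a mobile calcium buffer is plausible but unproven.

Then proceed as follows.

1. Log both break-in times. Any time spent holding the pyramidal cell while searching for a partner counts as dialysis.

2. Follow untreated connections for about 50 minutes, evoking two spikes at 10 Hz every 7–10 seconds. Repeat this if you change age, connection or conditions. Even the corresponding layer 2/3 synapse behaves differently and remains stable.

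3. Average amplitudes in five-sweep bins and divide by the mean of the last ten minutes to see where they level off.

4. Within each pair, compare early and late failure fractions and paired-pulse ratio, calculated as mean EPSP2 divided by mean EPSP1. Look especially at initially unreliable pairs, which have failures to lose. A fall in both measures supports increased release, although postsynaptic changes can affect them too.

5. If the source is confirmed, wait 30 minutes from pyramidal break-in and obtain 50–100 flat baseline sweeps before applying baclofen. Starting sooner lets the growth mask inhibition.

6. Discard recordings in which access resistance changes by more than 15%.

7. Present early and plateau values separately, since the early ones probably better reflect the intact synapse. Compare drug and control pairs at matched dialysis times, and check any comparison between animal groups in both windows.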